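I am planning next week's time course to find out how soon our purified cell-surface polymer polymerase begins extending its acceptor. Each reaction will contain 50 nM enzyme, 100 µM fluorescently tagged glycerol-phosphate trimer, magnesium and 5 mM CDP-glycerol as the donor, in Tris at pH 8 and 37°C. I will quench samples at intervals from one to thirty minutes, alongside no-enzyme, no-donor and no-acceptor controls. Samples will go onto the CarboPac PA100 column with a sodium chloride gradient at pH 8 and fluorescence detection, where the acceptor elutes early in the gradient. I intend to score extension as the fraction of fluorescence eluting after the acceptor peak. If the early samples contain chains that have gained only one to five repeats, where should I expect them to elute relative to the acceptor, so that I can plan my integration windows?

Each glycerol-phosphate repeat adds one phosphodiester, which carries one negative charge at pH 8. The glycerol hydroxyls remain uncharged at that pH, so the sugar ionisation that matters when this column is run in hydroxide plays no part. On charge alone, every addition should strengthen binding and require more chloride for elution.

The fluorescent tag is the main thing that could upset that order. An aromatic dye can stick to a polymeric resin, and if that interaction dominated retention, adding hydrophilic repeats might weaken it. Short products could then run with or ahead of the acceptor, and your score would report a lag that did not exist. But your acceptor elutes early in the gradient, which argues against the tag holding it strongly. The tag is also the same on every product, while one to five additions make a large proportional change to the charge of a trimer. I would expect charge to win comfortably.

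Would the first product be lost in the acceptor peak? Neighbouring lengths are generally easiest to separate at the short end of a series, with crowding becoming a problem for long chains. Your enzyme concentration matters more to peak size than to position, since one addition per enzyme converts only 0.05% of the acceptor. The earliest products may therefore be small, and the onset you report will be the first detectable extension.

Other material is unlikely to be mistaken for product. CDP-glycerol and released CMP absorb ultraviolet light but should be effectively invisible to your fluorescence detector. Fluorescent impurities or breakdown products will show in the no-enzyme and no-donor controls, and anything fluorescent from the remaining components will show without acceptor.

I would expect, with good confidence, a ladder of peaks after the acceptor, with the single addition nearest to it and the others following in order of length. The exact times depend on your gradient. Keep your scoring as planned, starting the product window where the acceptor returns to baseline in the no-donor control and continuing through the end of the gradient.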